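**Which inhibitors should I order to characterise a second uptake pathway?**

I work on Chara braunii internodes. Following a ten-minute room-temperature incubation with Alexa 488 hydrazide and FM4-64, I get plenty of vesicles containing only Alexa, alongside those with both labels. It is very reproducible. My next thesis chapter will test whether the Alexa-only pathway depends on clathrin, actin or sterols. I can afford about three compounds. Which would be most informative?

Hold the order and first repeat the labelling with both dyes together on ice for 45 minutes before warming. Your screen depends on Alexa-only vesicles representing a pathway, and a short warm incubation cannot establish that.

The wall probably retains the two dyes to different degrees. Any vesicle that buds while Alexa is plentiful at the membrane and FM4-64 is scarce will look like a special carrier, and this can be perfectly reproducible. Cold reversibly suspends uptake, giving both dyes time to get through.

1. Make a viewing window a day or more in advance. Three minutes of intense blue light on a patch roughly 200 by 150 µm will leave it free of chloroplasts.
2. Cool the internodes for ten minutes in artificial fresh water.
3. Do the 45-minute incubation on ice with 2 mM Alexa 488 hydrazide and 10 µM FM4-64. Both must be present throughout, or you lose the benefit.
4. Wash with ice-cold dye-free medium for ten minutes to begin with. A cell examined at once may have a glowing wall but should have no puncta inside.
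5. Move the cells to room temperature for around 40 minutes. Include cells labelled your current way and match their chase.
6. Record the streaming endoplasm through the window at a speed that keeps the two channels in register.
7. Work out, cell by cell, the number of puncta with both labels divided by the number with Alexa.

If only a small remainder, say under a tenth, still lacks FM4-64, your original population was probably a staining or detection effect. Screening it could mean attributing changes in dye access to clathrin or actin. If a substantial population remains, prolong the cold step until overlap no longer improves and verify your red-channel sensitivity. Inhibitors become worthwhile once it passes those checks.

Don't try to settle this with a two-minute pulse. Alexa needs roughly ten minutes of loading plus a wash, so the earliest vesicles go unseen.

The wall explanation rests on sparse evidence, and the cold protocol is longer as well as colder. Your own side-by-side comparison should guide the purchase, though it cannot exclude a minor sorted population.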